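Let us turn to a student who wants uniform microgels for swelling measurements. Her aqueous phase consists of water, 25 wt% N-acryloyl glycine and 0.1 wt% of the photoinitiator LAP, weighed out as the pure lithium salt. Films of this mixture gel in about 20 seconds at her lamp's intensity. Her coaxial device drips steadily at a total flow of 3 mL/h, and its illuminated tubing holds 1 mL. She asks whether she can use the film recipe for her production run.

Yes, she can. Carrying a film recipe into droplets causes trouble when the initiator brings surfactant along. Some water-dispersible TPO powders are 95% Brij 58, and just 0.1 wt% can lower interfacial tension enough to push dripping into jetting. With those products, you would start near 0.001 wt% and rely on concentrated monomer and a long exposure.

But look at what she weighed. Pure LAP dissolves in water without a surfactant carrier, so that reason for cutting the dose does not apply. A hundredfold reduction would only put a working cure at risk.

She therefore proceeds in the ordinary way. Residence time is illuminated volume over total flow, and 1 mL divided by 3 mL/h is 20 minutes. Ten times her film gel time is a little over three minutes, so she has ample margin. She keeps her recipe and flows, collects the particles, and measures about a hundred in oil. If the diameter CV is below 10% and FTIR shows good conversion, she moves on to her swelling measurements.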